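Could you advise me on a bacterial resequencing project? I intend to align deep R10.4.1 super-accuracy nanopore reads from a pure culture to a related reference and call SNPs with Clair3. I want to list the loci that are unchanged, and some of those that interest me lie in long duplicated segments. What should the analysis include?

Judge each duplicate using only primary alignments that reach well into its unique flanks, because those reads belong to a known copy. An empty call list is insufficient: in one long, variant-dense E. coli repeat pair, Clair3 and most other callers miss real SNPs despite excellent reads.

List a copy as unchanged only if plenty of anchored reads cover it throughout and match the reference as cleanly as single-copy reads do. Otherwise, try Medaka with your basecaller's model, since it recovers those E. coli SNPs, or assemble across the copy and both flanks. Report it as unresolved until settled.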